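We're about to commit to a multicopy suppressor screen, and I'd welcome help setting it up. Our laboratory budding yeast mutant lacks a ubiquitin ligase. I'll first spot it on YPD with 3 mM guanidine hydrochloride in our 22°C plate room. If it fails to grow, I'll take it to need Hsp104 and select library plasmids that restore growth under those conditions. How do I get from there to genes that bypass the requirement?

Move the initial spot test to 30°C, with the wild-type parent on the same plates. At about 22°C, 3 mM guanidine inhibits wild-type laboratory yeast on rich agar and can block colony growth entirely. Your mutant could fail there for reasons unrelated to the ligase, and you would be screening for suppressors of a defect it does not have. At 30°C the parent grows almost normally on that dose.

Make YPD with and without 3 mM drug, using a stock dissolved in water. Spot serial dilutions of both strains on each, incubate them together, and judge each strain against its untreated spots. The phenotype you need is a clear loss of growth in the mutant while the parent holds up.

Next, establish that this sensitivity reflects Hsp104 by crossing in an HSP104 deletion or expressing a dominant-negative allele. That same genetic test will later separate true bypass plasmids from those that merely confer drug resistance.

Hold the library transformation until the mutant has passed both tests, and then run the selection at 30°C.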